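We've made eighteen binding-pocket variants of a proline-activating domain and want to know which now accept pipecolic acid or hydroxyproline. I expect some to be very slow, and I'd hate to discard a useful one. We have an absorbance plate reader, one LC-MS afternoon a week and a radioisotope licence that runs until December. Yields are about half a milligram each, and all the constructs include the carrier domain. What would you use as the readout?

I'd screen all eighteen by radioactive pyrophosphate exchange while you have the licence, then confirm carrier loading by intact-protein LC-MS. Exchange is sensitive, uses little protein and doesn't depend on product release, which limits absorbance assays.

Start with 100 µL reactions containing 1 µM enzyme, 50 mM HEPES at pH 7.5, 10 mM MgCl2, 2 mM ATP, 0.2 mM pyrophosphate (about 0.2 µCi of 32P) and 5 mM amino acid. That takes about 7 µg of a 70 kDa construct. After 30 minutes at 25 °C, quench with charcoal in perchloric acid and unlabelled pyrophosphate, then wash and count.

- Test each variant in duplicate with proline, pipecolic acid, hydroxyproline and no amino acid. Include wild type and a no-enzyme blank.
- Retest negatives with 3 to 5 µM enzyme for two hours, with matching blanks.
- Repeat strong hits at shorter times, staying below about 10% of equilibrium exchange so that the ranking means something.

For LC-MS, make the holo form with Sfp and CoA, then incubate 5 µM protein with 5 mM each of ATP and amino acid, plus magnesium, for one and four hours. Quench with formic acid and freeze until your slot. Expect gains of 97 Da for proline, 111 for pipecolic acid and 113 for hydroxyproline. Run the analogues separately, since you won't resolve 2 Da. If you see multiples of these shifts, repeat with about 10 µM each of amino acid and ATP to reveal single loading.

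Before discarding any variant, give it this loading test too. Exchange needs adenylation to run backwards, whereas loading needs only the forward reaction and accumulates product on the carrier, so it can reveal enzymes that exchange poorly or not at all. If time runs short before December, loading also works as the main screen, spread over a few afternoons. I'd keep the plate reader for hydroxylamine/MesG kinetics on your faster hits.

Watch for proline contamination in the analogues, as a trace can mimic weak activity in exchange. The mass shift will expose it. Also check that you're buying the hydroxyproline isomer you ultimately want to incorporate.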